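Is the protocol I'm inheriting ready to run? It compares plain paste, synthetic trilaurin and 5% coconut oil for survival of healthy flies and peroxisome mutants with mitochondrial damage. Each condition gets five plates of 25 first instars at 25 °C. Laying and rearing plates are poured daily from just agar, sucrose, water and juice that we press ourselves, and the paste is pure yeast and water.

A purified ingredient is being judged in fragile animals, so I should ask what else they are exposed to. A shared stressor can combine with one treatment's mild toxicity and wipe out its benefit. That is probably how nipagin, the usual fly-food antifungal and a mitochondrial stressor, makes synthetic fats look inactive while coconut oil still rescues. If it were present, I'd test both genotypes with and without it.

But it has to reach the larvae, and these recipes cover everything that they eat or crawl on. None contains a preservative, so there is nothing to omit. I'll run the protocol as written.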